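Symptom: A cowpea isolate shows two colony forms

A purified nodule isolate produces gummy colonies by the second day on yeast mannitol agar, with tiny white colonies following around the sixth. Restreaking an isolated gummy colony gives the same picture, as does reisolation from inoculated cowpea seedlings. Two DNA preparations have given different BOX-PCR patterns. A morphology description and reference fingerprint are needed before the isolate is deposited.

Possible cause: The culture may hold two closely associated organisms. Streaking can leave them together, probably as clumps, and a nodule can house both even if one cannot nodulate. Further rounds of either check may simply reproduce the symptom without demonstrating dimorphism.

Remedy: Handle the isolate as a suspected mixture, giving most care to step 2.

1. Obtain BOX-PCR patterns from at least three separately grown cultures. Take broad disagreement seriously, but do not rest a diagnosis on one band.
2. Break up a single colony in buffer containing sodium deoxycholate, using the vortex mixer's maximum speed for five timed minutes. Find a working concentration by running a dilute series alongside buffer alone. Reject any concentration that eliminates a colony type, because selective killing looks like successful purification.
3. Plate dilutions and leave them for seven days or more. Bradyrhizobia need at least five days, so early picking would miss them. Take several colonies of each kind.
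4. Replate every line and require uniform morphology and a repeatable fingerprint.
5. Inoculate cowpea with each line separately, leaving some plants uninoculated. Nodules from a pure line should return that type alone. Retain lines that form no nodules, as they may be companions.
6. Identify the lines using 16S rRNA sequencing backed by housekeeping genes or MALDI-TOF. Compare fingerprints even within one species, and test any unexpected nodulator for nodC and nifH.

Interpretation: Deposit genetically distinct, true-breeding lines as separate co-isolated strains, and redo measurements made on the parent culture. Consider dimorphism if the forms are genetically alike, especially when thorough dispersal still yields both. In the meantime, label purity as unresolved.

Limits: This remedy has little evidence behind it, and the frequency and mechanism of these associations are unknown. Deoxycholate has no demonstrated advantage over other detergents or vortexing alone, so inspect your buffer-only plates to judge its contribution.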